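An immunologist would naturally assume that Thetis cells, recognised by the transcription factor RORγt, all show that marker. I read that one subset makes so little that requiring it misses nearly half in young mice's gut-draining lymph nodes. Other markers are needed to count them.

Single-cell geneticists likewise expect every read from a chromosome carrying a deletion to show it. Alignment errors make a few look normal, so insisting on unanimity loses real deletions, and tolerating one dissenting read recovers many. Both rules demand something that true cases can lack.

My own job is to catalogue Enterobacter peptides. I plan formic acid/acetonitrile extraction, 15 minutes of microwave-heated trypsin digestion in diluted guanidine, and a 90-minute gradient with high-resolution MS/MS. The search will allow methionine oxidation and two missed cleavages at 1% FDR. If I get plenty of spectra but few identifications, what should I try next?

I should ask what gets ruled out before any evidence is weighed, since a whole class of correct answers can vanish there. My cleavage limit corresponds to the required marker and the unanimous reads, and long, partly digested peptides are the true cases that fail it. I would undercount them, then perhaps blame the instrument.

The deletion remedy tempts me to loosen by just one, but that amount doesn't transfer. In this preparation heavily miscleaved peptides can outnumber the rest. Five missed cleavages typically gives about 2.4 times the peptides that two does, and stopping at three forfeits about a third of that total.

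So I'll reanalyse before reinjecting. My identification list can't reveal sequences that were never candidates, so I'll plot every fragmented precursor's mass, M = z × (m/z − 1.0073). I'll allow about 6,000 Da, widen the length and charge ranges, and compare limits of two through five at 1% FDR, continuing upward if counts keep rising. The lowest limit near the plateau goes on the whole batch.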